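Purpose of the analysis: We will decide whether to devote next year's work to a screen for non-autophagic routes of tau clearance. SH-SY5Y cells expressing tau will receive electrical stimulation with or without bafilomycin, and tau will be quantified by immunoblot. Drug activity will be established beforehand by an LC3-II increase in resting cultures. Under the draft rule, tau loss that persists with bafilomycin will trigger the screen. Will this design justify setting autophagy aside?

The decision must first be made conditional on bafilomycin raising LC3-II in stimulated cultures. The draft does not justify setting autophagy aside, because stimulation can lower LC3-II in bafilomycin-treated SH-SY5Y cells to around the vehicle value, an effect that resting cultures cannot reveal. We could commit a year on the strength of a failed block.

Each replicate will therefore cross vehicle or bafilomycin with stimulation or an identically handled sham, using the tau-expressing line. Drug will remain present throughout, and all cultures will be collected when stimulation ends. We will calculate the LC3-II rise as bafilomycin minus matched vehicle, separately for sham and stimulation.

An unclear sham rise will send us back to the drug or assay. A clearly smaller stimulated rise will leave autophagy unresolved. After excluding cell damage, we will try another dose and then another blocker, subjecting each to this comparison since neither is assured.

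The screen will proceed only if tau loss persists and the LC3-II rise is clear and at least as large with stimulation as with sham.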